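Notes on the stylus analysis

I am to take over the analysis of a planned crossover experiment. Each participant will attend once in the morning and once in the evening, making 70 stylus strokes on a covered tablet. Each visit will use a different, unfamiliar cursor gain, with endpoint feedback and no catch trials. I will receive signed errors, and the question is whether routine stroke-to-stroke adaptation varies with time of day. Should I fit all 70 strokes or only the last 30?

More strokes would normally mean a better estimate, but every visit here begins with a new gain. In that situation people's adaptation rate is lower early than late. The likely reason is that they are learning the mapping, though I cannot exclude a change of strategy. I need to separate the phases either way.

My rate will be −b1 from e[t+1] − e[t] = b0 + b1·e[t], where e is the signed error. That is about one minus the correlation of neighbouring errors, so a decaying run of undershoots lowers it. If someone starts further off in the morning, fitting all 70 could suggest a time-of-day effect on adaptation. Pairing visits does not protect me, since each has its own starting error.

I will therefore plot every visit first. If learning clearly ends before stroke 41, the last 30 are adequate. Otherwise I need a window for each visit. I will get a robust mean and its 95% confidence interval from the final 10 strokes, add preceding strokes individually until I reach the first, and keep the set with the tightest interval. Then I will fit the rate there by robust regression.

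That window gives more precise rates than a fixed late block in a simulated learner, but its advantage in people is unestablished. I cannot count on it if tired participants never settle. Since the whole conclusion rests on the rate, I will tabulate the all-stroke, window and last-30 estimates together. If the latter two conflict, or errors are still drifting, my first request will be for longer sessions.

I must also refit many random reorderings of the late errors. Independent noise alone gives about one, and I will not call anything within the reordered range evidence of correction.

My choice is the last 30 wherever learning is clearly over by then, and the individual window otherwise.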